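When does a precipitate's weight overstate a yield? Calcium added to a mild seaweed extract brings down alginate, a gelling polysaccharide, along with much else. Calling the whole pellet alginate inflates the result, as happens whenever an unselective total is named after one ingredient.

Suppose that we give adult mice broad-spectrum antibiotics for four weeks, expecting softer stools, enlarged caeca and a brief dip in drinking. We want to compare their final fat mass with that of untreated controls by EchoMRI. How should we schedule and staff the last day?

The timetable rests on a whole-body signal, which other material can inflate.

| Seaweed | Mouse |
|---|---|
| Alginate | Body fat |
| Pellet weight | Scanned fat |
| Other solids | Caecal contents |

In germ-free mice, EchoMRI erratically counts the enlarged caecum as fat. Neither correcting body weight nor rescanning without the caecum repairs this. With antibiotics the error is only suspected, but it could hide fat loss.

Book two people, and make dissected depots the primary outcome. After the live scans and cull, one removes and weighs each caecum. The other, blinded, weighs interscapular brown, inguinal and visceral fat, using fixed boundaries. Then plot scanned fat against summed depots. Higher or more scattered readings in treated mice at the same depot mass would suggest interference.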